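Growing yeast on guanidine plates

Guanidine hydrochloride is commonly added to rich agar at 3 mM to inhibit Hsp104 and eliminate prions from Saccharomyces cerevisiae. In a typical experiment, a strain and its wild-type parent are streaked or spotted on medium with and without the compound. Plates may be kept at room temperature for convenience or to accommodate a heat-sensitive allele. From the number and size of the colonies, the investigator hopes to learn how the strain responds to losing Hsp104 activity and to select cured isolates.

The amount of guanidine that yeast tolerates depends strongly on temperature. Wild type scarcely responds to 3 mM at 30°C, yet at about 22°C it grows slowly and sometimes forms no colonies. Inhibition is more severe in spotted dilutions than in streaks, and extra nutrients do not relieve it. Copying the customary recipe into a cool experiment can thus produce a growth defect that is wrongly assigned to Hsp104.

Work at 30°C whenever the strain and question allow. Otherwise, set an incubator to the warmest acceptable temperature and establish the dose there. Only qualitative observations on a few laboratory strains are available, with no defined temperature threshold, so your own pilot must guide the choice.

First, pour plates containing 0, 0.5, 1, 2 and 3 mM. Spot serial dilutions of both strains, covering the cell density intended for the experiment. Keep an additional wild-type set at 30°C, where normal growth argues against a faulty batch.

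Second, measure colonies at the same times on all plates, and continue incubation to see whether missing colonies eventually appear. Relative plating efficiency is the count with drug divided by the count without, each corrected for dilution. Select the highest concentration that dependably gives separate colonies.

Third, test whether that concentration still inhibits Hsp104. Carry a prion-bearing reporter through single-colony passages, then score the cured fraction on drug-free medium alongside an untreated control. Curing requires division, so time spent arrested contributes nothing. If growth and curing cannot both be achieved, use transient expression of dominant-negative Hsp104 or, for [PSI+], transient Hsp104 overexpression.

Finally, compare each strain's ratio of treated to untreated growth with the wild-type ratio at the same temperature. Reduce the dose before scoring if wild type barely grows. Assign a defect to Hsp104 only when deletion of its gene produces that defect in the absence of drug.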